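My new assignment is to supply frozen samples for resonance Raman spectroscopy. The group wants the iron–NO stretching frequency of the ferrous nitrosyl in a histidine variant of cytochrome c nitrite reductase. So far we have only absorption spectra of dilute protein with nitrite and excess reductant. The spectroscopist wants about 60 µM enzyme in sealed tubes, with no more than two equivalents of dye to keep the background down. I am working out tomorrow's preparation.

The Raman spectrum will come from whatever mixture of heme states I trap, so the band we want depends on nitrosyl occupancy. If this variant releases NO, our dilute samples stayed converted because excess reductant kept remaking the complex. Two equivalents will soon be spent, and simply mixing and freezing could leave half or more of the sites without NO. Changing the spectrometer doesn't change that chemistry.

My most useful move is to flood the reduced sample with NO, shifting dissociation back toward the bound state. Next comes patience. Conversion in variants can run beyond an hour, and the likely explanation is that the proximal ligand detaches slowly and drags an uphill reduction with it.

I'll start by making 20 mM DEANO, or diethylamine NONOate, in deoxygenated dilute NaOH. It needs to stay at pH 11 or higher, since it gives off NO once neutralized.

Then I'll do a practice run with 10 µM protein in a capped 1 mm cuvette, scaling everything proportionally. I'll watch for growth at 375–380 nm and loss around 410 nm, and take the plateau after DEANO as my freezing time. I won't time it by the dye, which turnover also oxidizes.

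For the real batch, I'll hold 60 µM enzyme with 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate for 30 minutes in anaerobic 50 mM HEPES at pH 7. I'll freeze a reference portion, then add 45 µL of stock per 455 µL of mixture. That gives 1.8 mM donor and about 55 µM enzyme. Unless the practice run says otherwise, it sits capped for 60 minutes before I freeze it anaerobically.

I can't assume this recipe fills every variant, so I'll take matching EPR tubes and double-integrate against Cu-EDTA near 100 K, below saturation. I want about one spin per site and little change in shape from the reference. I'll simulate both five- and six-coordinate contributions because coordination affects our band assignment. My handover will note that the predominantly five-coordinate product isn't necessarily a catalytic intermediate.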